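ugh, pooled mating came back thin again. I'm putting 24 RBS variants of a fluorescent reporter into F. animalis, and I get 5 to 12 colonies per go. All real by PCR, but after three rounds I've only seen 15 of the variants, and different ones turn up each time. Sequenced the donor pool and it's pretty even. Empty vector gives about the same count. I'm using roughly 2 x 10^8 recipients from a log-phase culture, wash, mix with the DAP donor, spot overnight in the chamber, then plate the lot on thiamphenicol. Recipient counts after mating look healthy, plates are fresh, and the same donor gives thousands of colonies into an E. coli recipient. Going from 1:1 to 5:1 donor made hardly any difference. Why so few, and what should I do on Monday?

Your yield is normal: untreated F. animalis gives only 10^-8 to 10^-7 transconjugants per recipient, probably because restriction enzymes destroy most incoming plasmid. The shifting variants are just sampling: 15 of 24 is about what you'd expect from 25 colonies, and you'd need around 150 to be confident of seeing them all.

On Monday, stop pooling. Bank the 15 you have and start donors for the missing nine, picking and sequencing clones from the pool or rebuilding them if necessary. Mate each separately at 1:1 and your usual scale, in duplicate. For one of each pair, give the recipient 15 minutes in 12% (vol/vol) ethanol and wash it out before adding donor. This can raise efficiency about fourfold, but may not suit every strain, so compare colony totals and ease the dose if survival is poor. You only need one colony per variant, so a round or two should finish the set. Restreak without DAP and sequence each RBS.

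For bigger libraries, use more recipients, with ethanol if it helped. If that falls short, look up your strain's restriction systems in REBASE or get its methylation motifs sequenced. Then remove those sites from the vector, or express the matching methyltransferases in the donor. A large gain would confirm restriction.

The other candidate is slow recovery before selection. Give half a mating four to six hours in prereduced broth without antibiotic or DAP before plating, and keep that step if counts rise well beyond what growth explains. If your experiment allows it, a more permissive strain is the fallback.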